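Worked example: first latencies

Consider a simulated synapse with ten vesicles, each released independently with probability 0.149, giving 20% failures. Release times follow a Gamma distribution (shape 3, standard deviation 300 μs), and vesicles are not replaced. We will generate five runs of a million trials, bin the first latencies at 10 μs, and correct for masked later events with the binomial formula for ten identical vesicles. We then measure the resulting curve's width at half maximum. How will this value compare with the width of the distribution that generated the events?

Keeping only the first event in each trial discards later releases, so the raw histogram is earlier and narrower than the generating distribution. If F(t) is the cumulative release-time distribution, the probability of at least one release by time t is C(t) = 1 − [1 − 0.149F(t)]^10. The binomial correction inverts this exactly, giving 0.149F(t) = 1 − [1 − C(t)]^(1/10), with C measured over all trials, including failures. Differencing then recovers the release time course.

Treating the vesicles as identical could introduce bias at a real synapse, where release probabilities vary. Here, however, they are identical and independent by construction, and the lack of replacement is also what the formula assumes. The mismatch is therefore zero.

The remaining handling steps are binning and reading the half-maximum crossings. Binning smooths the curve slightly, but a Gamma distribution with shape 3 and standard deviation 300 μs has a scale of about 173 μs and a width at half maximum of about 590 μs. That spans nearly sixty bins, so the broadening is negligible, and the crossings can be located to within a bin.

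The correction also amplifies counting noise at late times, when fewer trials remain without a release. At least 20% always remain, so the amplification is modest. Bins near the peak hold roughly 15,000 first events per run, giving about 1% noise, which should move the width by only around 1–2%.

The corrected width should therefore match that of the generating distribution, about 590 μs, with individual runs differing by roughly 10 μs or less. The proper comparison is with this full width at half maximum, rather than with the 300 μs standard deviation.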